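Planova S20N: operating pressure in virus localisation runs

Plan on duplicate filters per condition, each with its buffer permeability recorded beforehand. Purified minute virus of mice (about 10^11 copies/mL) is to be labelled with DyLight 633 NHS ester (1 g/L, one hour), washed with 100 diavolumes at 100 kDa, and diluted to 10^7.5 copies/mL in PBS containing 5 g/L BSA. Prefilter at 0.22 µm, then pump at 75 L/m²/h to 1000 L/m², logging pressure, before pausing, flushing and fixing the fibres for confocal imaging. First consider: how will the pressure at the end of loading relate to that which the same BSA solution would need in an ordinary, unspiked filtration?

Virus filters are designed for clean protein solutions carrying trace virus. A spiked run represents ordinary filtration provided that the spike adds little foulant and occupies few retention sites.

Here, 10^7.5 particles/mL is roughly 0.3 ng/mL of virus, against 5 mg/mL of BSA. Loading 1000 L/m² delivers about 3 × 10^13 particles/m². At about 25 nm diameter, these would cover roughly 2% of one flat layer, and capture is actually spread through a thick, interconnected pore network. Uncounted empty capsids would need to be in large excess to matter.

The dye could make capsids stickier or aggregate them, but it cannot add appreciable blocking volume. Large aggregates would be removed at 0.22 µm, and smaller ones would mainly alter the capture depth. Diafiltration and the roughly 3000-fold dilution leave negligible free dye and stock impurities.

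The final pressure should therefore be essentially the same as for unspiked BSA at the same flux, throughput and temperature, after allowing for each filter's buffer permeability. Any modest rise during loading should come from the BSA and appear in both cases.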